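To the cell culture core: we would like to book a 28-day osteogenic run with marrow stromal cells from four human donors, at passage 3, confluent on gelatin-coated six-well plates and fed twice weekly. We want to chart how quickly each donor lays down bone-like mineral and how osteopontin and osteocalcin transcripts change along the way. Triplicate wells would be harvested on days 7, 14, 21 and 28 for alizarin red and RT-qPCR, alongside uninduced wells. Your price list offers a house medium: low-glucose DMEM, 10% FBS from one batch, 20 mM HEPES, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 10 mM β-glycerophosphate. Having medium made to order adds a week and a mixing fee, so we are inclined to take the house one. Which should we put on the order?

The house recipe is conventional, so we need a specific reason to pay for a change. Dexamethasone promotes commitment in human stromal cells, but higher doses favour fat and restrain osteocalcin. At 100 nM we may get a modest osteocalcin signal, though all donors share that exposure and lowering it risks weaker differentiation. The ascorbate derivative is stable enough for twice-weekly feeding, HEPES at 20 mM is ordinarily tolerated, and one serum batch removes a source of variation.

Phosphate is harder to dismiss. With too little, even a good collagen matrix stays unmineralised. With too much, calcium phosphate precipitates on cells and debris regardless of matrix quality, and alizarin red stains both kinds of deposit. Alkaline phosphatase can release most of the 10 mM β-glycerophosphate between feeds, on top of roughly 1 mM phosphate in typical DMEM. Since about 2 to 3 mM generally supports mineralisation, we could be well into excess.

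That would be tolerable if we only wanted to show that the cells can stain red. But we are comparing rates, and the phosphate released depends on each donor's enzyme activity, which also changes over the month. Phosphate itself induces osteopontin, so both our mineral and transcript curves risk partly reflecting different phosphate exposures, though laboratories report mixed results on this effect. Uninduced wells cannot reveal this because they lack the substrate.

Less β-glycerophosphate would limit the excess but leave delivery dependent on the donor. Inorganic phosphate gives everyone the same starting dose at each feed, and a moderate level limits spontaneous precipitation. A week is a small delay against four weeks of donor material.

We should order the custom medium, replacing β-glycerophosphate with sodium phosphate to about 3 mM total and keeping everything else. Alongside it, we should feed and stain cell-free gelatin wells to check for precipitation. I am fairly confident this gives the more interpretable comparison, although staining alone will not prove bone-like structure.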